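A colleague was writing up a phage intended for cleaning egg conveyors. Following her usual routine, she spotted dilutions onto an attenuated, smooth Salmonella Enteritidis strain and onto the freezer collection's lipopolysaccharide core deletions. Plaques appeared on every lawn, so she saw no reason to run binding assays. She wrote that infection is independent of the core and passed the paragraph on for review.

The claim goes beyond what these lawns can show. Cutting the core's main chain removes the attachment site for O-antigen, and losing that layer can expose a protein receptor. Her mutants may be infected by a route that the parent never offers. This behaviour has little documentation, and its frequency is unknown, but her design cannot exclude it.

The most useful addition is a core mutant that stays smooth. After confirming that her strain has the Typhimurium-type branch galactose, she should delete waaB, verify a parental O-antigen ladder by silver staining, and divide the mutant's plaque titre by the parent's. Resistance that disappears on complementation would overturn her paragraph. Sensitivity would show only that this galactose is unnecessary.

She should also run the skipped assays on every strain, starting at 0.01 phage per cell for 20 minutes. The adsorbed fraction is 1 − (supernatant titre / cell-free control titre). The truncations belong beside a ΔwaaL control, which is rough but has its whole core. If they bind worse yet plaque equally well, the core probably helps attachment even on rough cells.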